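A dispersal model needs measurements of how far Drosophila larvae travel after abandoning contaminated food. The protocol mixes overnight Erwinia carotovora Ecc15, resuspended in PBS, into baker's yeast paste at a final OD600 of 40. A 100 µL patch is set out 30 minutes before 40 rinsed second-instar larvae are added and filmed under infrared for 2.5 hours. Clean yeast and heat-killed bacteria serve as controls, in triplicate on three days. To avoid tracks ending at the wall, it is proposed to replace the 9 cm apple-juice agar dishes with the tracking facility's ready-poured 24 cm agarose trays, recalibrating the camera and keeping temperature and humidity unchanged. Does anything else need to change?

The larger tray gives the larvae room, but it also changes what they crawl onto when they leave the yeast. Apple-juice agar supplies sugar, acidity and fruit odour as well as a moist floor. Ready-poured agarose, which I take to be plain, supplies essentially water. In the original dish, a larva leaving contaminated food moves onto something it can still feed on. On the tray, it would be leaving the only food available.

I can see that affecting both parts of the measurement. Larvae may tolerate the contaminated patch longer when the surroundings offer nothing, leaving fewer departures to track. Those that do leave will grow hungrier over 2.5 hours, and may keep searching or turn back towards the only food odour. I cannot predict the net direction, but the distances could reflect food deprivation as much as avoidance. Clean yeast and heat-killed controls would not correct this, because larvae that stay on those patches barely experience the surrounding surface.

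The floor also acts on the patch. During the 30-minute wait and the filming, juice sugars can diffuse into the paste and feed both yeast and bacteria, potentially changing the cues that larvae respond to. Agarose would instead only draw solutes away.

The other steps trouble me less. PBS adds salt and the bacteria add bulk, but heat-killed cells prepared the same way share both. Rinsing removes old food and disturbs all groups equally. Infrared avoids the larval aversion to visible light, unchanged humidity limits extra drying, and recalibration handles the new image scale. A larva could still reach the wall of a 24 cm tray, but that would be visible in its track and the distance treated as a lower bound.

Testing whether plain agarose happens to give equivalent behaviour would take more work than keeping the existing surface. I would use the 24 cm trays, but obtain them empty and pour the same apple-juice agar, to the same depth as in the dishes, for every condition. The rest of the protocol can stay as it is.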